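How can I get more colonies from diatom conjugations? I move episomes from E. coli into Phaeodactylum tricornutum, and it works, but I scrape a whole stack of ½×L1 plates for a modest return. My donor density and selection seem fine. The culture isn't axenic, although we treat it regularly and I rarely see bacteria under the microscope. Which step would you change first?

Change what the diatoms grow on before they meet the donor. Give them four days at 18°C in the light on ½×L1 agar containing 5% LB. You can expect about twice as many cells and, after adjusting to the same density, about twice as many exconjugants per mating.

A litre takes 10 g agar autoclaved in 450 mL water, with 500 mL sterile L1 and 50 mL LB stirred in at 50°C. Pour your mating plates from that batch too. Resuspend the harvest at 5 × 10⁸ cells/mL and mix 200 µL with 200 µL of concentrated donor.

People often save LB for the mating because they assume it would only feed an alga's contaminants. With as few bacteria as you have, that caution costs colonies, and scraping extra plain plates does nothing for the yield per cell. Just inspect each harvest for overgrowth, and clean up any heavily contaminated stock first.

The mechanism is unproven and the evidence covers a single strain, so run your old plates alongside once, using equal diatom counts.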